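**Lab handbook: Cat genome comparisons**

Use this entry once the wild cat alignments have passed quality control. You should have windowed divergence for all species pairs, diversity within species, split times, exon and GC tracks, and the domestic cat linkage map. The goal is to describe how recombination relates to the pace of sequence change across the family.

A small divergence excess at highly recombining chromosome ends can outweigh an opposite relationship across the interior.

1. Plot divergence by position for young and old splits. Trimming makes sense only if the ends increasingly pull upward.
2. Calculate divergence–recombination covariances for the entire chromosome and its middle half, then move the boundaries. This is the decisive step, because the sign may flip.
3. Regress both sets on split time. Each slope estimates 2·Cov(substitution rate, recombination), which correlation would distort.
4. Compare the change with diversity–recombination covariances in living cats. A far larger change argues against ancestral population size as the cause.
5. Examine exon density and GC content, since either could account for the trend.
6. Bootstrap matching blocks across pairs, since pairs share history.
7. Report both regions. Increasingly negative interior values point to slower substitution at higher recombination, which fits purifying selection without proving it.
8. Repeat for every chromosome, because results vary among labs and cats may show no reversal.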